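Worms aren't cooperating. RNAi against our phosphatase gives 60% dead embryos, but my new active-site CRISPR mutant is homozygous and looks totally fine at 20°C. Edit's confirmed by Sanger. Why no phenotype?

My best bet is that the mutant protein still does enough of the job, since RNAi depletes the whole protein and your edit leaves it there. I'd consider these in order:

1. The mutant retains some activity. A few percent can suffice, and some active-site substitutions are leaky. Score embryonic lethality at 25°C and over a null, and assay the recombinant protein. Include a long incubation with its native substrate if you can, since a mutant that looks dead on pNPP or phosphopeptides may still dephosphorylate its real target. If it's active, make a harsher substitution.
2. The essential function is noncatalytic, such as scaffolding. A lethal null alongside a viable mutant that is inactive on the native substrate would support this. If the substrate is unknown, compare mutants at different catalytic residues and keep the conclusion provisional.
3. The RNAi also hits another gene, probably a paralogue. Sequence the clone, BLAST the insert and repeat with a non-overlapping, gene-specific fragment.

The quickest start is to run both RNAi fragments and empty vector on N2 and the mutant at the same temperature, scoring unhatched eggs from about ten mothers each, 24 hours after removing the adults. If both fragments kill, the effect is probably on target, and greater sensitivity in the mutant hints at reduced function. If only the original kills, suspect another target, provided both knock down your gene.

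The decisive experiment for whether the gene is essential is a full deletion, so check the CGC and NBRP or make one. Keep it balanced and score the progeny of homozygous mothers, because maternal product can mask embryonic lethality for a generation.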